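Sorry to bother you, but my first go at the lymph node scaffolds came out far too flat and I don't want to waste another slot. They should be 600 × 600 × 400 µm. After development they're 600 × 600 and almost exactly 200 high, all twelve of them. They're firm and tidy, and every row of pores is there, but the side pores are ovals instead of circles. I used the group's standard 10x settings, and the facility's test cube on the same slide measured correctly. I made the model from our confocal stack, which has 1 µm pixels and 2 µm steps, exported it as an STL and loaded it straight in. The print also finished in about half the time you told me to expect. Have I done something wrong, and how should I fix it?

It looks as though the 2 µm step was lost when you made the STL, so each slice was treated as 1 µm thick. That would give exactly half the height, oval pores and half the print time. It's an easy slip, and the correct test cube suggests the printer is fine.

To confirm, open the STL and read its dimensions. If it is 600 × 600 × 200, set the voxel size to 1 × 1 × 2 µm in the program you used to build the model and export it again. If the exporter ignores that calibration, unlock the proportions and scale Z alone to 200%. Do only one of these, or you'll get 800 µm.

If the STL is already 400 high, look for a Z scale of 50% in the print job, and ask the facility to check the job file if you can't find one.

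Keep the standard 10x settings and slice the corrected model afresh, rather than stretching the layer spacing, so the layers still overlap properly. Before your slot, check that the preview shows 600 × 600 × 400 µm with round side pores, and that the estimated time has roughly doubled. Book for that longer time, and keep the flat ones for practising handling and seeding.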